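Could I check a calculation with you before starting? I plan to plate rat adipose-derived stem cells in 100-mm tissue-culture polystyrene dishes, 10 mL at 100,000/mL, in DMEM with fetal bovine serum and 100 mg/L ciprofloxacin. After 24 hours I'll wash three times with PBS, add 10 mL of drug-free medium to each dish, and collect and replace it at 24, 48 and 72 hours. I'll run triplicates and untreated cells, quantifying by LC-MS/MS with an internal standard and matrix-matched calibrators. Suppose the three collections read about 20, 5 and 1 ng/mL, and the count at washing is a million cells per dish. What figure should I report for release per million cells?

Ciprofloxacin is a small, fairly hydrophilic zwitterion that enters cells and leaves again when the outside concentration falls. Could the dish be acting as a reservoir too? It would have to hold a few hundred nanograms through three washes and then release them over days. That is unlikely for this drug on serum-coated tissue-culture polystyrene, where binding should be weak and readily washed away. The cells, meanwhile, have ample capacity. A million occupy roughly 2 to 4 µL, so simply equilibrating with 100 mg/L would load about 200 to 400 ng, before any accumulation.

Since you replace all the medium each time, each collection measures fresh release and the amounts add directly. Multiplying by 10 mL gives 200 ng for the first day, 50 ng for the second and 10 ng for the third.

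Report a cumulative release of about 260 ng per million cells over 72 hours, normalised to the count at washing, with the standard deviation of your triplicates. About 77% comes out in the first 24 hours.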